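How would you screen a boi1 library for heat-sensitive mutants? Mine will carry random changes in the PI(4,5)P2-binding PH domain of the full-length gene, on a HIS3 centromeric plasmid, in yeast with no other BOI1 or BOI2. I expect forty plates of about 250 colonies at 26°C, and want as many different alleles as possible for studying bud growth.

Best answer. Bear in mind that your selection condition changes the protein's surroundings as well as the protein. When some of those changes are helpful, turning up the stress needn't make the test stricter.

Warmer cells have more PI(4,5)P2, which may keep a weakened PH domain working. The explanation is unproven, but some Boi1 alleles do fail at 35°C and grow fairly well at 37°C. Going straight to the hottest plate would cost you those.

Replicate all forty masters to 26, 35 and 37°C in the first round, checking the incubators with a thermometer. If you can manage only one warm set, choose 35°C. After two days, take everything that grows cool and fails at either warm temperature, including colonies that rebound at 37°C. Retest beside wild type with 30°C added, confirm any rebound, and use each allele's worst temperature for your budding experiments.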